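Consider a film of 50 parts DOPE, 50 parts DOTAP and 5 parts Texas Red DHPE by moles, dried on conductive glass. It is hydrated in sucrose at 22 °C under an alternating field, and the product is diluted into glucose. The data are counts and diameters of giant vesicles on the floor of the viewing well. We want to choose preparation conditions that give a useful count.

The telling detail is the label fraction, 5/105, or almost 5 mol%, carried on a lipid headgroup. Its importance follows from working backward through the measurement.

A vesicle is counted because it sinks. It sinks because it encloses sucrose solution, which is denser than the surrounding glucose. To enclose that solution, a bilayer must first detach from the stack. Growth thus requires both fluid chains and separable layers.

The melting-point rule guarantees only fluidity. At this loading, aromatic labels can join DOPE/DOTAP layers together from roughly 20 °C upward. Plasma treatment and stronger fields address wetting and driving force, so by themselves they leave the count near zero.

The swelling temperature must consequently lie above chain melting but below the onset of connections in the complete mixture. Hence, swell at 3 ± 1 °C for three hours, using plasma-cleaned slides and an amplitude stepped above the DOPC setting. Count after 30 minutes in osmotically matched glucose at 20 °C.

This causal chain is an inference. Test its prediction with paired chambers differing only in temperature.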